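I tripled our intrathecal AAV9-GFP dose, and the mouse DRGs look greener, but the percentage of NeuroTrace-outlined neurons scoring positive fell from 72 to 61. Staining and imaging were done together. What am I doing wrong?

Possibly nothing at the bench. My best bet is that the higher dose is stressing your most heavily transduced neurons. Overexpression may injure DRG neurons and deplete the Nissl substance that NeuroTrace stains, so the greenest cells may never get outlined. Some may also have died. Explaining your whole drop would take roughly 40% of positives being missed or lost, so measure it.

Check your existing images by overlaying your outlines on unsaturated GFP. Add unoutlined green cells with neuronal shape and a visible nucleus to both the positive and total counts, and report both percentages. If many were missed, stain spare sections for HuC/D or NeuN plus beta III tubulin and recount, since NeuN can also fade after injury. Add ATF3 for stress and Iba1 for macrophages, and compare neuron counts at matched ganglion levels. Fewer neurons, with satellite cell nodules in their place on H&E, point to loss, so your percentage would describe only survivors.

If the outlines are complete, look at your threshold. Brighter axons raise local background, so an automatic or background-relative cutoff can reject dim positives. Rescore blind with one cutoff set on uninjected tissue. Also plot each mouse separately, because variable injections can produce an 11-point gap in a small group.

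If you find injury, return to the original dose or try 1.5 times it, and consider a weaker promoter or earlier harvest. At 72%, extra vector may mostly add copies to neurons that are already positive.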